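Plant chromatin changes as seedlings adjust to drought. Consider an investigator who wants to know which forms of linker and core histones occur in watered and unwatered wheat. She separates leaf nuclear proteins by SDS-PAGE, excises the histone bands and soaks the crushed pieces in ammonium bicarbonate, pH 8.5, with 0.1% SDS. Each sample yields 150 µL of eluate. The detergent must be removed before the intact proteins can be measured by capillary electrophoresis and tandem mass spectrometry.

Such eluates should be precipitated with about 25% trichloroacetic acid (TCA). The customary precipitant, acetone, can erase H1 from the profile and generate +98 Da satellites that resemble proteoforms. Base probably converts some acetone into protein-reactive condensation products, and neither chilling nor haste is dependable protection.

Add 50 µL of 100% (w/v) TCA dropwise to each eluate, invert, and hold on ice for 30 minutes. Collect the protein at 10,000 × g for 10 minutes at 4 °C. Because the pellet is acidic, brief acetone exposure should now be less risky. Wash twice with 500 µL of ice-cold acetone, centrifuging each wash at 16,000 × g for 5 minutes at 4 °C. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water and vacuum-dry. Only then add 50 mM ammonium acetate, pH 9.

Support for this procedure is limited, so process a five-histone standard first, checking band recovery and spectra against untreated material. TCA favors H1 over H4, which means that ratios between families require recovery correction.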